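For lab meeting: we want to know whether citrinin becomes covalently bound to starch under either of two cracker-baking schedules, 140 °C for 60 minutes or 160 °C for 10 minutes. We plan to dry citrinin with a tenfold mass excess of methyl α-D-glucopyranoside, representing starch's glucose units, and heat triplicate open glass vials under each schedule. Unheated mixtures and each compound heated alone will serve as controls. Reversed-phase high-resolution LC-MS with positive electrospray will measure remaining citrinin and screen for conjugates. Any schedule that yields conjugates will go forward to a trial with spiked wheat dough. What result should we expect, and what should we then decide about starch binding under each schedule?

With molecular masses of 250 for citrinin and 194 for the glucoside, a tenfold mass excess supplies about thirteen sugar molecules, or fifty hydroxyl groups, per citrinin. Reaction partners are plentiful, provided they can meet. A simple condensation product would appear near m/z 427 when protonated, and accurate mass together with the controls should distinguish conjugates from ordinary breakdown products and electrospray clusters.

Contact is less assured. From memory, the glucoside melts near 168 °C and citrinin decomposes around 175 °C, so both schedules lie below the melting points. If the mixture crystallizes on drying, reaction may be confined to crystal contacts, whereas an amorphous film would soften and react more readily. A glass vial in an oven also takes several minutes to warm, which matters little over 60 minutes but could consume much of the 10-minute schedule. Assuming rates double per 10 °C, the hotter treatment equals only about 40 minutes at 140 °C even before that lag. The schedules are thus close enough for physical state and warming to decide which yields conjugates.

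Dough differs by much more than that margin. It stays near 100 °C while wet, and its water mobilizes starch chains and citrinin while also promoting citrinin degradation. It then dries and heats from the surface inward, favouring condensation. At a spike of 1 mg/kg, starch outweighs citrinin several hundred thousandfold, so the toxin is dispersed among potential partners. Dry, open vials lose residual moisture early and reproduce none of this sequence.

The reasonable expectation is some citrinin loss, possibly with small amounts of conjugates under either schedule. A positive result would show that the chemistry is possible, without establishing binding in crackers, and citrinin loss alone would show neither. A negative result carries a substantial risk of reflecting only conditions in the vial, so it cannot eliminate a schedule. Both schedules should go forward to spiked dough, with binding assessed by looking for conjugates after enzymatic digestion of the washed starch.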